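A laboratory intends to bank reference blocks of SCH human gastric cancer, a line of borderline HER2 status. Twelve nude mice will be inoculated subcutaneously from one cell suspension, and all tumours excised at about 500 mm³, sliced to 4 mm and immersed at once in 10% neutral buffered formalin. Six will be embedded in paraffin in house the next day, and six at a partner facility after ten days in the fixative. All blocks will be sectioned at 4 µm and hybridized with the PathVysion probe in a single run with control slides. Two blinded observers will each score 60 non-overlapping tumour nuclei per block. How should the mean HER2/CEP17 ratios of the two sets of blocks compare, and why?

Let's follow the two DNA targets from mouse to score sheet. All tumours come from one suspension and are collected at the same size, so we expect the same underlying copy numbers, apart from modest variation between tumours. Immediate immersion of 4 mm slices leaves little opportunity for autolysis, and overnight fixation is adequate.

The paths then split into one day or ten in formalin. Could the extra time destroy or hide enough target to lower the ratio? Formaldehyde keeps cross-linking protein and DNA, but the loci stay in their nuclei, and neutral buffering limits acid depurination. Scattered damage that would trouble PCR matters much less to a HER2 probe spanning roughly 200 kb.

At the microtome we leave parts of nuclei behind, losing copies of both targets, but equally in both sets at 4 µm. Pretreatment and protease then reopen the chromatin. Here the ten-day tissue may digest less readily and give dimmer spots, and the repetitive CEP17 target could remain visible when HER2 fades. Separate control slides would not reveal that.

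However, our final number comes from counting spots, and a dimmer spot still counts as one. To move a ratio from, say, 2.2 to 1.8, we would have to lose about 18% of HER2 spots beyond any proportional CEP17 loss. That becomes a concern with much longer fixation or acidic formalin, but is unlikely after ten buffered days in nuclei with scorable signals in both colours.

We should therefore expect essentially the same mean HER2/CEP17 ratio in both sets, because fixation leaves copy number unchanged and both targets should remain countable. The partner's blocks may look somewhat fainter or have more background. Since the line is borderline, individual blocks in either set may fall on either side of 2.0 without implying a fixation effect.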